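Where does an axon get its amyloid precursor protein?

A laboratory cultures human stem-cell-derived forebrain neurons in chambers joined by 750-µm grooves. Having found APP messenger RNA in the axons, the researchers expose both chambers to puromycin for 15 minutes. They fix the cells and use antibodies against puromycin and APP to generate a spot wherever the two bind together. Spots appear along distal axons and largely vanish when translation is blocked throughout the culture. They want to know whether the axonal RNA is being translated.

These images show newly synthesised APP in axons, but leave its origin unresolved. Puromycin applied only to cell bodies can produce axonal signal across this distance within 15 minutes. The journey requires just 0.83 µm/s, a speed that fast transport reaches, and cell bodies make so much protein that slight export could matter. Puromycin might also spread. A global inhibitor suppresses every source and so identifies none.

The remedy is to confine the label and test crossover both ways. Always hold the treated compartment at lower volume so that flow opposes leakage, match the pulses, and fix immediately.

1. Apply puromycin to the axonal compartment alone. Call the axonal spot density A.
2. Examine the cell bodies in the same devices. Appreciable signal there means isolation has failed.
3. In sister devices, label the somatic compartment alone and image both sides. Somatic spots verify labelling, while axonal density, S, measures crossover.
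4. Pretreat further axons with a translation inhibitor, then label them to obtain background, B.
5. Apply APP siRNA only to axons for about 24 hours before labelling. Specific signal should decline.
6. Express all axonal counts per tubulin-positive area, at matched distances from the grooves, and repeat across independent cultures.

Local synthesis is supported if A exceeds B while cell bodies remain unlabelled. The support is stronger if A also exceeds S. Use (S − B)/(A − B) as a rough guide to the importance of crossover, and if it is large, shorten the pulse and measure again. Never subtract S from A, because the cell bodies were not labelled when A was measured.

Evidence for crossover is narrow and its mechanism is unknown. Soluble proteins may show less than membrane proteins, so perform step 3 for every target instead of borrowing a correction factor. Finally, tagged chains leave ribosomes, so even a locally produced spot need not mark the exact site of translation.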